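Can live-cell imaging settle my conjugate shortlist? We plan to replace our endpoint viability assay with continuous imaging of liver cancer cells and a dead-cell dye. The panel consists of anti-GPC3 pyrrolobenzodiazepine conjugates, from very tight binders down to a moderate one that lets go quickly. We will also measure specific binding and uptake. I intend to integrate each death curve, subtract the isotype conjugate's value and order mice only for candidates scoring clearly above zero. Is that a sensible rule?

Check that rule in animals before you enforce it. Imaging still measures killing in culture, and a moderate, fast-dissociating conjugate of this class can look like isotype there while giving the best tumor control at low doses. If, as seems likely, the payload kills nonspecifically before such a binder delivers much through GPC3, taking more frames will not uncover its value.

Start by picking a candidate that scores around zero but binds specifically and internalizes. Run it in a single xenograft model beside your highest scorer and the isotype, with the same drug loading and equimolar dosing.

Dose selection matters most, because high doses produce ties. Use one fully active level and another at about a third of it, then step down again if the candidates remain level. For these conjugates, 2.5–5 mg/kg tends to hide differences that emerge at 0.6–1.5 mg/kg, though the range shifts with the model.

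Keep measuring for six or seven weeks. A tumor can appear controlled for a month before it returns.

If you want exposure data, continue blood sampling for three weeks or more. Tighter binders leave the circulation sooner, but week one can look the same for all. They also stay near vessels. If the leading explanation is right, the target is trapping and clearing them, with epitope, size and target-independent clearance as the less favored alternatives.

Now examine a dose at which your highest scorer only partly controls tumors. Should the zero scorer beat isotype and do at least as well as that favorite, scrap the cutoff. The first substitute to try is passing everything that binds specifically and internalizes, without ranking on either. Should the favorite win, keep it, since weaker binding is not automatically better.

Use your imager to measure payload sensitivity and background killing, and assess tolerability on its own. When you order the mice, include a group for the moderate binder at each dose.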